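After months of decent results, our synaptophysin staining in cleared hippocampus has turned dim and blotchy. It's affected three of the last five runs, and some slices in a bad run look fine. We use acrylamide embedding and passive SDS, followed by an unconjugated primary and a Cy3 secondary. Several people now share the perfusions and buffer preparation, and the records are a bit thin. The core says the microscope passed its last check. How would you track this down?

My best bet is variable perfusion or fixation. Check whether bad slices cluster by mouse, which implicates fixation, or vary within a mouse, which suggests handling.

- Overfixation masks epitopes, while poor perfusion lets SDS strip protein. Standardize on fresh 4% PFA and one overnight postfix.
- Clearing or washout may be uneven. Remake the SDS, check its pH, and wash slices individually for two days in warm PBS with 0.1% Triton.
- Clearing times may have crept up. Extra SDS time can weaken deep labeling, probably by damaging epitopes. This varies between labs, so compare staining depth after one, two and three days.
- Antibodies may have deteriorated. Use fresh aliquots and spin the secondary.

Stain spare slices from good and bad brains with current versus fresh reagents, alongside uncleared sections. Failure following the brain indicates fixation or embedding, while rescue by fresh reagents implicates the solutions. If everything works, suspect slices sticking together. Meanwhile, log operators, batches and hours in SDS, and include a known good slice in every run.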